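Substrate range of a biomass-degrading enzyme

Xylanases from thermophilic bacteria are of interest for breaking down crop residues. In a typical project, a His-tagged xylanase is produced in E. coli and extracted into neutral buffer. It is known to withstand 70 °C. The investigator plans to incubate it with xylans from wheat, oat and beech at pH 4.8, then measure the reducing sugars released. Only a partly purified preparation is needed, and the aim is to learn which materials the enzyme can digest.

First establish that the enzyme stays dissolved at pH 4.8. Incubate it at the assay concentration and temperature for the assay period, centrifuge, and compare both fractions by SDS-PAGE. Confirm digestion of a known substrate too. Surviving heat enrichment at neutral pH does not ensure solubility in acid, and precipitation makes digestible materials seem resistant. This caution derives from just one reductase, so a heated xylanase that passes is usable. Otherwise, isolate it from unheated lysate on nickel or cobalt resin, elute at pH 7.4, and acidify only in the reaction mixture.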